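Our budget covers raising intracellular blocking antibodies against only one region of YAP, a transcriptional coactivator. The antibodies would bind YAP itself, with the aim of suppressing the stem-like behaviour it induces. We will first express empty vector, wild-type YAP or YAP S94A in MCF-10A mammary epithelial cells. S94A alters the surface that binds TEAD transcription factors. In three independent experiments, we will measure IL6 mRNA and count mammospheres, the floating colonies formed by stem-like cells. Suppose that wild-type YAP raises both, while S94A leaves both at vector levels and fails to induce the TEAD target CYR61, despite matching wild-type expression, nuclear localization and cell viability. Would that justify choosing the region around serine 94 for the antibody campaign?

S94A would tell us that YAP needs this surface, provided the mutant has not failed for some broader reason. Matching expression, nuclear localization and viability removes the obvious alternatives. Could it still be subtly misfolded? YAP is largely disordered, and serine 94 sits in a short loop that hydrogen bonds directly to TEAD. Removing one hydroxyl group there is very unlikely to disable the distant WW or activation domains, so we can treat the defect as local.

The mutant may well retain a little TEAD binding, and overexpression would favour those weak complexes. But that would push IL6 and mammosphere counts towards wild-type values. If both stay at vector levels anyway, we have learned that even an incomplete disruption can be enough, which is encouraging for a blocker. Conversely, the substitution might disturb a second partner that uses the same loop. The loss of CYR61 induction would not exclude that, but an antibody covering the loop would probably obstruct that partner too, leaving our choice of region unchanged.

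A harder question is whether an antibody can match a mutation carried by every introduced molecule. If a tenth of YAP stayed free, and YAP greatly outnumbered TEAD, the remainder could still occupy many sites, with secreted IL6 spreading the effect to neighbouring cells. That sets a demand on antibody affinity and abundance, but we would face incomplete occupancy at any epitope. Here, at least, binding competes directly with the required interaction, and the loop is exposed when YAP is free.

Finally, mammosphere counts can reflect aggregation or survival as well as self-renewal. Equal viability limits that concern, and agreement with IL6 across three independent experiments would make a counting artefact an unlikely explanation for a complete return to baseline.

Yes, that outcome would justify choosing the region around serine 94. We can be fairly confident that it is the best supported target for our one campaign, and should go ahead as planned.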